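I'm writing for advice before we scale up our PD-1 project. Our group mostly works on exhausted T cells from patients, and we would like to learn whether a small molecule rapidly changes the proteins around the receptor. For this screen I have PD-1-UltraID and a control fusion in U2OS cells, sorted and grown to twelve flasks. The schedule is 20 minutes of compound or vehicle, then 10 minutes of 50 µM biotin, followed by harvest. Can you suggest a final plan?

Your schedule is suitable. The detail I checked was which cells will receive the biotin. Had they been expanded primary human T cells, the pulse might have produced no visible labeling, and I would have suggested 500 µM in normal medium, for 16 hours initially or around 2 hours for kinetics. You are using the U2OS line, so there is no reason to make that adjustment. Hours of labeling would also dilute a rapid drug effect with whatever followed it.

Begin with a small plate of each fusion and of the parental cells. Give them 50 µM biotin for 10 minutes at 37°C, leaving duplicate wells unsupplemented. On a streptavidin blot, confirm that biotin increases the signal and that PD-1 gives its own banding pattern.

Then treat the flasks as you proposed, keeping compound or vehicle present during the pulse. Rinse repeatedly with cold buffer so that free biotin cannot block the beads, lyse and enrich. Repeat on separate days before trusting any difference.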